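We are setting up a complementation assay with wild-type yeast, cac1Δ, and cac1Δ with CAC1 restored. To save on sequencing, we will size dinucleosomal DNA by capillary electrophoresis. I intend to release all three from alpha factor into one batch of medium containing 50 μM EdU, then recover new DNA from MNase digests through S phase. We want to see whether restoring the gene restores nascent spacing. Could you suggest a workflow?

Use a heavy-to-light density shift for all three strains, and leave out the EdU. Sharing medium does not make the comparison fair, since this concentration can set off the checkpoint and severely hamper replication in the deletion while sparing wild type. Apparent rescue could then simply reflect restored EdU tolerance, whichever instrument sizes the fragments.

Make the DNA fully heavy by growth in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Arrest for 90 minutes, transfer to light medium with alpha factor for another hour, and release at 23°C. Fix samples across S phase, digest and purify.

Add 1.4 g CsCl per gram of Tris-EDTA. In a vertical rotor, run 65,000 rpm for 50 hours, 50,000 for 18 and 28,000 for 3.5. Dialyse, then compare dinucleosome lengths in the copied heavy-light and uncopied heavy-heavy fractions from each digest. Your instrument must detect shifts of around five base pairs.

The EdU problem is documented only qualitatively, and lower doses are unvalidated. Before trying one, test each strain's S-phase progression and checkpoint response with and without it.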